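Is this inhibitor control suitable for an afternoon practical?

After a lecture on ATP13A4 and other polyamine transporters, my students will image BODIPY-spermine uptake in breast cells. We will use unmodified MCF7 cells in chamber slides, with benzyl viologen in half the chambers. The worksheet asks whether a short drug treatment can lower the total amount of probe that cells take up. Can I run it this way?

Yes. The case where this control misleads is MCF10A cells engineered to overexpress ATP13A4, whose high uptake shows no detectable response to benzyl viologen. Your class has ordinary MCF7 cells, where the drug does reduce spermine probe uptake, whatever its target. You have no need for MGBG, the blocker used in those engineered cells, which would also interfere with polyamine synthesis.

Start the 90-minute pretreatment before class, with 1 mM benzyl viologen in half the chambers and vehicle in the others. Have students add 1 µM probe, incubate for 2 hours, wash, and take images at identical exposure settings. Leave one chamber without probe for background. They can then compare background-corrected fluorescence per cell and check that treated cells remain viable. Avoid setting up the drug overnight, since long exposures damage MCF7 cells.

The model answer should say that the drug lowers total uptake, without crediting a particular transporter, since the images cannot identify one. That is exactly what your worksheet asks, so run the practical with benzyl viologen.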